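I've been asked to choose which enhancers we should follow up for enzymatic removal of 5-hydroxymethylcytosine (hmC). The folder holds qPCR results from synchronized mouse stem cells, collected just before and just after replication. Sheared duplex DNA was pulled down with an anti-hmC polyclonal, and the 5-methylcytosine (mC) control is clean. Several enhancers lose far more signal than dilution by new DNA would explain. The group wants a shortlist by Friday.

Before ranking anything, I need to know whether lost signal means lost hmC. Replication turns hmC/mC into hmC/C, and an antibody can bind the former while barely seeing the latter. That would imitate removal. Our clean control only tells me that mC alone isn't captured. This behaviour is known from a single polyclonal, so I'll titrate ours against matched hmC/mC, hmC/C and mC/mC duplexes and compare shifted/(shifted + free). If only hmC/mC binds well, I'll request pull-downs on denatured DNA, with IgG controls, and build the shortlist from those.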